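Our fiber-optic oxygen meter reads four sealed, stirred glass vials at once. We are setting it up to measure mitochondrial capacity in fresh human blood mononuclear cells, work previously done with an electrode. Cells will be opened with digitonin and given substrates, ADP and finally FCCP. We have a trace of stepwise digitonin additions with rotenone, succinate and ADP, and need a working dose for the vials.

1. Treat the trace's maximum as an overdose. These cells respond in two phases, and the top dose impairs later uncoupled respiration, whichever sensor records it.
2. Give each vial one lower dose, such as 2, 3, 4 or 5 µg/million cells, using healthy donor cells at 5 million/mL or more. Dosing evidence is limited, so verify it in these vials.
3. Run the whole assay, because the harm appears late. Incubate digitonin with pyruvate and malate for 15 minutes. Add ADP, glutamate and succinate for the ADP-stimulated rate (P), then titrate FCCP for the uncoupled rate (E). Skip oligomycin and avoid excess FCCP, since either can lower E.
4. Deduct the reading after rotenone and antimycin A from both, to remove background consumption.
5. **Adopt the dose that brings E/P closest to 1 with both rates high.** Insufficient detergent keeps ADP out and lowers P. Excess lowers E and eventually both, so two equally low rates do not qualify.
6. Repeat with every new digitonin lot, because potency varies.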